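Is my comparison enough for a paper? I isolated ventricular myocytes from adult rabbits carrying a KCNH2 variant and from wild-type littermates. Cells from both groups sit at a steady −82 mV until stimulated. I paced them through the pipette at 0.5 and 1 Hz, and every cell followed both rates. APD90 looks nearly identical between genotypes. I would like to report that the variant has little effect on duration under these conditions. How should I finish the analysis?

Compare paced APD90 between genotypes at each rate, and report the difference with its confidence interval. Average at least ten consecutive beats per cell after duration has settled, and account for cells coming from the same rabbit, for example with animal as a random effect. If the interval excludes a change large enough to matter, your conclusion stands.

A paced result deserves more suspicion when cells beat by themselves. Their voltage drifts during diastole, and a variant can change where that drift ends. Stimulating early can then hide a duration difference, probably because both groups are made to fire from similar voltages. In such cells you would also analyse spontaneous duration, take-off potential and upstroke velocity.

Your myocytes stay at −82 mV until you stimulate them, so there is no drift to interrupt and no spontaneous beat to analyse. You also used slow rates and every cell followed, so cells with long action potentials were not lost through failed capture. Write it up as planned, limiting the claim to the rates you tested.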